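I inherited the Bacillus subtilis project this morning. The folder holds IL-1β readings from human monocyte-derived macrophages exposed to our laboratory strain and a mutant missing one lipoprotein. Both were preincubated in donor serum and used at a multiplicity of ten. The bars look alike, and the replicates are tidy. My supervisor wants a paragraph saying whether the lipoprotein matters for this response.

Multiplicity tells me what went into the well, which can differ from what went into the macrophages. If serum made the mutant easier to eat, a larger meal could be offsetting a weaker stimulus, and tidy replicates would just repeat that bias. Today I can write only that release was similar at equal opsonized input, with the lipoprotein's role still open.

I need both strains side by side, coated and uncoated. I'll spin them on, wait half an hour, give an hour of antibiotic shown to kill both, then wash, lyse, and plate. Uptake, as a percentage, is 100 × recovered CFU / added CFU. These bacteria may die quickly inside, so I'll check with inside/outside staining. Sister wells will give later counts and IL-1β.

Even finding extra mutant wouldn't settle it. Bacteria might signal from outside, and coating alone can push IL-1β down. So every condition gets a cytochalasin D arm, with the block checked microscopically. If the mutant is overrepresented inside and blocking cuts release, I can argue for masking. If release holds steady, I drop that explanation.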